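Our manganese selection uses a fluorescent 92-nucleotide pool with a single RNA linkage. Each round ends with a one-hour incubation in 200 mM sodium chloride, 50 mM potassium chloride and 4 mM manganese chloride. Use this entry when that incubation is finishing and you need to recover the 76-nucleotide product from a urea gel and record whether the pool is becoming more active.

Never simply add loading buffer to the reaction. Its salts let intact guanine-rich strands fold in urea, travel with the product and potentially take over the selection.

1. Prepare the gel first, so that heated samples never wait.
2. Add EDTA to 8 mM. This binds manganese and limits RNA hydrolysis during heating.
3. Precipitate with ethanol and wash with 70% ethanol, because EDTA leaves sodium and potassium free to support folding.
4. Redissolve in 7 M urea loading buffer containing EDTA. Add no salt, since even lithium and ammonium support folding.
5. Heat for five minutes at 90 °C and load straight from the block. This matters greatly, because leftover salt permits refolding within minutes, and a warm gel may not undo it.
6. When a product-sized band first appears, elute some, reheat it without salt and rerun it immediately beside 92- and 76-nucleotide markers. True product stays at 76, whereas intact DNA returns to 92. Growth and manganese dependence cannot distinguish them.
7. Freeze part of every pool, so that you can restart from an early round if intact strands dominate.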